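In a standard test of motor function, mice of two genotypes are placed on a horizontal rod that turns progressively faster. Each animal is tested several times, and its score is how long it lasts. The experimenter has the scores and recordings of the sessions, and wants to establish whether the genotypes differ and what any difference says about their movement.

Seconds on the rod can be earned by stepping or by hanging on. The first full passive rotation therefore divides each trial into walking time and remaining time, the latter being zero without a rotation.

Because means add, the total group difference equals the walking difference plus the remaining difference. Suppose walking is equal. Ending trials at the first rotation then shows nothing, while timing only falls makes poorer clinging resemble clumsiness.

It follows that each trial needs both times and a rotation count. Divergence before rotation suggests coordination, whereas divergence afterward suggests grip or motivation.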